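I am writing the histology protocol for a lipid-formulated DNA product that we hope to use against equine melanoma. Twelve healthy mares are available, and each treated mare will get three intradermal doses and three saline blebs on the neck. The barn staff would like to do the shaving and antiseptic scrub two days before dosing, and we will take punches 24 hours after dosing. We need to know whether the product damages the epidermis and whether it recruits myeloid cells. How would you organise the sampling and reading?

Change the preparation first. Three days after shaving and scrubbing, a mare's skin can look perfect and still be ulcerated under the microscope. Your saline sites would share that injury, which could conceal an epidermal effect.

1. Clip gently before dosing. Shaving helps sectioning, but do it immediately before biopsy so that little inflammation can develop.

2. Take pilot biopsies using your exact cleaning routine. Evidence here is limited: late shaving is untested, the roles of razor and scrub have not been separated, and ulcer frequency and healing time are unknown.

3. Treat all injection sites identically, down to the local anaesthetic. From each mare, also take prepared skin without an injection and skin that nobody has touched.

4. Reserve some mares for vehicle alone. A systemic response to the product could raise cell counts even at a dosed mare's saline sites.

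5. If any necks have already been shaved and scrubbed, tell the pathologist to expect focal ulcers with mixed perivascular dermatitis. Lymphocytes usually dominate, with macrophages around vessels and below ulcers. Neutrophils vary and may spread diffusely through the deep dermis in more inflamed sections. Saline sites may swell slightly.

6. Code the slides and grade the epidermis, papillary dermis and reticular dermis individually.

7. Stain for calprotectin as well, since H&E grades may not separate product from saline. Average the positive myeloid cells in five random fields per dermal layer, leaving out epidermis and hair sheaths because epithelium also stains. Compare product with control within each mare. The reticular dermis is likely to show the clearest difference.

8. Judge ulcers against the controls. Similar damage at uninjected, saline and product sites points to preparation, and only damage beyond that belongs to the product. If controls are ulcerated and you find no difference, report that epidermal safety remains unestablished.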